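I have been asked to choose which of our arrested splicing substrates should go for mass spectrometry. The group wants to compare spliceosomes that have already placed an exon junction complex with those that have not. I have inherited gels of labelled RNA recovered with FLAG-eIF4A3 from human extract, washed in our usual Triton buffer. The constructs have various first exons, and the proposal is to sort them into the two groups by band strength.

The whole protein comparison rests on those group labels, and these gels cannot supply them. In gentle buffer, eIF4A3 brings down stalled RNA even when there is no room for deposition, probably through spliceosomal proteins. I could end up putting complexes with nothing deposited into the positive group.

Before booking the instrument, I will repeat the two-hour reactions with FLAG-eIF4A3, FLAG-Y14 or tag alone present from the start. Half of each gets our usual pulldown, and half gets 1% Empigen BB in the binding step and every wash. Crosslinking is unnecessary. The closed eIF4A3–MAGOH–Y14 clamp withstands Empigen, keeping even indirectly bound Y14 attached, whereas recruited eIF4A3 lets go.

For each RNA band, I will subtract tag-only signal, divide by input signal and multiply by the input fraction loaded. Constructs retained by both baits in Empigen go into the deposited group. Those seen only with eIF4A3 in gentle buffer count as recruitment.

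Resistance has only qualitative support, so normal spliced mRNA will show my losses. A stalled construct with a 15-nucleotide first exon will define the negative.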